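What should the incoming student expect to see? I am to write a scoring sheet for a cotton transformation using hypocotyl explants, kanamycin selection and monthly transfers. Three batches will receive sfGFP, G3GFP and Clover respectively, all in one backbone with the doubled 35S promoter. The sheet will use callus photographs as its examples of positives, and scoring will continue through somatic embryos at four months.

One early picture is going to serve as the standard for three markers throughout development. That assumes that markers of one colour keep pace with each other. But they are different proteins, and agreement in one cell type doesn't oblige them to agree in the next. When they part company, a difference in visibility gets read as a difference in biology.

With my callus photographs as the standard, any batch whose marker dims would seem to be losing its transgene or silencing it. The student might discard good lines.

Which batch that will be is a matter of observation, since the cause is unknown. I expect strong callus in all three, followed by strong sfGFP and Clover embryos and pale G3GFP embryos. Doubled 35S is quite capable of lighting up a four-month somatic embryo. I won't give a fold difference, as the pattern is qualitative, comes from one cultivar, and could include insertion effects.

The sheet therefore needs separate examples for each variant after differentiation. It will ask for several independent lines per batch, embryos matched by stage, one set of green imaging settings, and subtraction of empty-vector background. If G3GFP slips relative to the others across lines, the student should suspect the variant, and keep those embryos for PCR and western blotting before scoring any as negative.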